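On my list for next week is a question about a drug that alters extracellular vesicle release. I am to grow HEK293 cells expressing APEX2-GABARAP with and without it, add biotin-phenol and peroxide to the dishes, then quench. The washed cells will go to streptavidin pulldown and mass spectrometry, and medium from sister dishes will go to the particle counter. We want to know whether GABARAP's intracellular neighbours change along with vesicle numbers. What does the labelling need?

A hasty report would go wrong by taking a well-labelled lysate as proof of labelled vesicles. In these cultures, adding the reagents to the dish tags the cells and leaves secreted vesicles without detectable biotinylation, so anyone after vesicle biotin has to pellet them first.

But where does my biotin readout come from? It comes entirely from the washed cells, which label well this way. My vesicles are only being counted, and counting needs no biotin. I will label on the dish as planned and send the sister medium for counting.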